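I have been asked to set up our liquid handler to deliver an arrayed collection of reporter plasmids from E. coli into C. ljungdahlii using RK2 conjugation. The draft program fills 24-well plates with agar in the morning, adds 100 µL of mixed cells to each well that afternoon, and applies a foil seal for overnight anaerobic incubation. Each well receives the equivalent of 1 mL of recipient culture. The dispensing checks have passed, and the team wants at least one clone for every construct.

My first concern is where the water goes. A volume that dries across a Petri dish will pool on a small, fresh agar plug under foil. Wet matings transfer poorly, probably because the cells aren't held against each other. Shrinking the recipient input compounds this, since I can expect only a few transconjugants per million cells at best. Empty wells would then look like faulty constructs.

I'll start with a full-size reference, concentrating 40 mL of each partner into about 100 µL. I'll spread that on agar previously dried unsealed for one to two days at 37 °C and made anaerobic. It will incubate anaerobically for 12–20 hours at 37 °C and dry completely.

For the robot, I'll dry the agar ahead, remove the sealing step, and dispense dense suspensions in volumes small enough to disappear fully. Small spots may work, but I have no evidence that they match spreading. I'll compare both formats in triplicate, by transconjugants per recipient and colonies per mating. If wells stay wet or hold too few cells, I'll use larger agar surfaces.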